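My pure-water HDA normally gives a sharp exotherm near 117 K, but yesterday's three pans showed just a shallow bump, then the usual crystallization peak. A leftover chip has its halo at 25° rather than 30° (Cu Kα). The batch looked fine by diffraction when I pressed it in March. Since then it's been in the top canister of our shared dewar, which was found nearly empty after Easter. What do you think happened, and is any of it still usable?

Your HDA almost certainly warmed up when the dewar ran low and has mostly converted to LDA. A halo at 25° is close to the LDA position of about 24°, and the shallow bump is probably the last of the relaxation or a little surviving HDA. Since it still crystallizes normally, it probably stayed below about 130 to 140 K. Over several days, even 100 to 110 K can convert unannealed HDA.

The other possibility is warming during loading, though three pans and a chip all agreeing make that much less likely. To check, take a piece from the middle of the largest, lowest lump, mount it under liquid nitrogen with precooled tools, and collect a pattern near 80 K. A halo at 30° means that some HDA survives and your transfers deserve a look. If it is at 25° again, treat the whole batch as converted.

It is no longer usable as HDA, but it is fine for practice runs or as starting material, provided there are no ice Bragg peaks near 24°, 40° and 47°. I wouldn't use it as a quantitative LDA reference, given its unknown thermal history.

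To recover it, load it cold into an indium liner and recompress at 77 K. LDA turns back into HDA at around 0.6 GPa, and continuing to your usual 1.2 to 1.6 GPa will also amorphize any frost. Confirm that the 30° halo and the sharp exotherm have returned. If the pieces are awkward to load, or you need a close match to earlier data, pressing fresh ice is easier and cleaner.

Keep the next batch at the bottom of the dewar, split it between two dewars if you can, and arrange a level alarm or a named person for holiday refills. Tell whoever else uses that top canister, too, since their samples warmed along with yours.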